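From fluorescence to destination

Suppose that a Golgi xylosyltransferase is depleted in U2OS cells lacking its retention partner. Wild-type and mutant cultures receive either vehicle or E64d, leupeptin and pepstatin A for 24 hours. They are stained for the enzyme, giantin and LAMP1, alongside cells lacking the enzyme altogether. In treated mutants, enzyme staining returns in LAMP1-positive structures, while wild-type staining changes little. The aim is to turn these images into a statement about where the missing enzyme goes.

The treatment here consists of protease inhibitors, which leave the proton pump working. Location after rescue becomes suspect with prolonged bafilomycin A1, which also neutralizes the Golgi and apparently blocks exit from it. That situation calls for blotting lysosomes isolated without the drug. These cells received no pump inhibitor, so ordinary colocalization is appropriate, as a simple model shows.

1. Let enzyme enter the Golgi at rate s and leave for lysosomes with rate constant k. The Golgi pool follows dG/dt = s − kG and settles at G = s/k. Losing retention raises k and shrinks this pool.

2. Let lysosomes destroy the epitope with rate constant q. Their pool follows dL/dt = kG − qL. When digestion is fast, L is small even if delivery is substantial.

3. Protease inhibitors lower q. With k essentially unchanged, enzyme builds up where it would have been digested. If inhibition is strong, the gain over time t approaches kGt, the amount delivered. A treatment that also lowered k would shift the gain into the Golgi, but here it appears in lysosomes.

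4. To measure these pools, subtract the background defined by cells lacking the enzyme. Draw Golgi masks from giantin and lysosomal masks from LAMP1, using identical settings throughout.

5. Sum the enzyme signal within each mask and over the whole cell, calling the latter T. Calculate G/T and L/T separately. Keep the absolute values too, since G/T falls whenever signal is added elsewhere.

6. For each genotype, subtract the vehicle value of L/T from the treated value. Compare these differences across independent cultures.

A larger increase in the mutant, together with recovery of total signal, supports the straightforward reading. Without its partner, the enzyme travels to lysosomes and is degraded there.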